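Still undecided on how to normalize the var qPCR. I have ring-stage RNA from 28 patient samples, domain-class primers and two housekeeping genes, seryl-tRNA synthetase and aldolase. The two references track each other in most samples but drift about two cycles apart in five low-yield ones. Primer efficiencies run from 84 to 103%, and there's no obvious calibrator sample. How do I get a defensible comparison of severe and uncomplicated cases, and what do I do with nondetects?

I'd normalize each target to the mean Cq of both references and compare those values between groups. You don't need a calibrator. Correct for efficiency by multiplying each Cq by log2(1 + E), with E as a fraction, then subtract the target value from the reference mean to get log2 relative expression. Compare each primer set across patients, but avoid ranking domain classes against each other, because primer coverage differs. For comparison with published var work, you can also report transcript units, calculated as 2^(5 − ΔCq), where ΔCq is the uncorrected target minus the reference mean.

The five discordant samples probably reflect low template or degradation, although stage differences could contribute. Rerun them neat and diluted fivefold, with no-RT controls, and check melt curves and smears. A shift well below the expected 2.3 to 2.6 cycles suggests inhibition, while scattered replicates suggest too little template. A two-cycle disagreement moves the mean by one cycle if only one reference is wrong, so treat twofold differences cautiously. Set inclusion rules blind to clinical group, such as both references within their linear range and their difference within one cycle of the cohort median. Show results with and without failures, and check whether they cluster in one group.

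Treat nondetects as below the detection limit when the references are good, and as uninformative when they are poor. Don't substitute Cq 40 or drop valid negatives. For each primer set, choose a common normalized floor that every included sample could have detected, and tie everything below it at the lowest rank. A nondetect can also mean primer mismatch.

Use Mann-Whitney tests with Benjamini-Hochberg correction, ideally naming a few primary domain classes beforehand, and plot every patient. Where most values fall below the floor, compare the proportions above it with Fisher's exact test. Finally, repeat the analysis with each reference alone. With only 28 patients, I'd trust the differences that survive both versions.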